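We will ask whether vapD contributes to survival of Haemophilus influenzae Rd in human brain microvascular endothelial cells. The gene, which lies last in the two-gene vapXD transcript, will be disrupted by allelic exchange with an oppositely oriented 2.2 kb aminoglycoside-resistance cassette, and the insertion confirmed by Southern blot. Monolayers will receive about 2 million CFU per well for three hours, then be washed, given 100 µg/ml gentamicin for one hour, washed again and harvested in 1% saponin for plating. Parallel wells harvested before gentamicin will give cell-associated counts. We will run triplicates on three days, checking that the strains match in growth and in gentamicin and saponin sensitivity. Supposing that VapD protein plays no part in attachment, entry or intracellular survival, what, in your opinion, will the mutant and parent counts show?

My first thought is whether the insertion could change the counts even if VapD itself does nothing. A 2.2 kb cassette can interrupt transcription of downstream genes, and a resulting survival defect would look just like loss of vapD. But vapD is last in its transcript, so there is no downstream partner to cut off. Transcription out of the cassette would have to substantially alter a separate gene, and that gene would also have to matter in this four-hour assay. Nothing here points to either.

The reverse orientation does make me wonder about vapX, since the cassette's promoter faces it and could produce antisense RNA, or the truncated message could be less stable. I can believe VapX levels might shift. However, its expected job is to neutralise VapD, and the mutant has no functional toxin to release. VapX would need an independent role in infection to move the counts, which seems unlikely.

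I also wonder about using an aminoglycoside-resistance marker in a gentamicin protection assay. If it protected extracellular bacteria, even a small surviving fraction could swamp the intracellular count. But these enzymes have particular substrate ranges, the usual kanamycin markers give little protection against gentamicin, and the planned sensitivity comparison would reveal meaningful cross-resistance at 100 µg/ml for an hour. The growth and saponin checks likewise cover unequal multiplication and recovery.

So I expect the mutant and parent to give essentially the same cell-associated counts and the same gentamicin-protected counts, within experimental scatter, after normalising to each measured inoculum. Protected counts should be a small fraction of cell-associated counts for both strains, with a mutant-to-parent ratio near one at each stage. A reproducible difference would merit complementation before being assigned to vapD, but I would not predict one under your supposition.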